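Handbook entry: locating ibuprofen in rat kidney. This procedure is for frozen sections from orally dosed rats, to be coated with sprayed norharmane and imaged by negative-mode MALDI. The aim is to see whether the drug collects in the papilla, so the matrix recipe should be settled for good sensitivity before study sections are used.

1. Compare plain norharmane with matrix containing 2, 3.5, 5 and 7 mM peracetic acid. Tenfold steps can miss this additive's benefit. For salicylate spotted on mouse kidney or liver, 5 mM gives roughly 1.5 to 3 times the signal, 1 mM does little, and 10 mM erases the gain.
2. Measure raw intensity from equal ibuprofen spots on undosed sections, in replicate sprays. Ibuprofen in rat tissue may respond differently, and could even lose signal.
3. Adopt the lowest concentration that gives the full, repeatable gain. If none wins, spray plain norharmane.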